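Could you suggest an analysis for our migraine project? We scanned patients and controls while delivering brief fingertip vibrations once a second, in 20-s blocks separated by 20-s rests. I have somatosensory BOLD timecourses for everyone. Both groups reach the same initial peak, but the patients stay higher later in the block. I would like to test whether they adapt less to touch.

Most people would subtract early from late, but each vibration leaves an undershoot that accumulates and lowers the plateau. Shallower undershoots can therefore mimic weaker adaptation.

Average percent signal change at 4–6 s after onset (transient), 12–20 s (sustained), and 26–30 s (offset). If patients dip less after the block, that could explain their higher plateau. Compare offset-matched subgroups and fit sustained ~ group + transient + offset. A surviving gap makes altered adaptation more credible. A vanishing gap leaves it unproven, although adjustment can also remove real effects.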